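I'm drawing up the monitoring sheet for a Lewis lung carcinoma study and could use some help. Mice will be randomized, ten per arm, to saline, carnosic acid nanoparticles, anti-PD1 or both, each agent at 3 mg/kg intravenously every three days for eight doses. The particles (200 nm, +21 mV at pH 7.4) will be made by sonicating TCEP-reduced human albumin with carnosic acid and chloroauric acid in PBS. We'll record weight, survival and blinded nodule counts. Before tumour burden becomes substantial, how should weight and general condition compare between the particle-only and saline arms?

The two arms should look much alike, since this is a modest dose of an albumin-based formulation. Cationic particles can damage red cells, but that requires enough exposed positive surface. Here, a 20 g mouse receives 60 µg, or roughly 40 µg per ml of blood. Plasma protein outweighs that roughly a thousandfold and will rapidly coat the particles, masking their moderate charge. Haemolysis sufficient to affect health is therefore unlikely.

Record weight, body condition, coat, posture, activity and breathing at baseline and each dose, with daily checks and your usual humane endpoints. Until tumour burden grows, expect stable or slowly rising weights and normal condition in both arms.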